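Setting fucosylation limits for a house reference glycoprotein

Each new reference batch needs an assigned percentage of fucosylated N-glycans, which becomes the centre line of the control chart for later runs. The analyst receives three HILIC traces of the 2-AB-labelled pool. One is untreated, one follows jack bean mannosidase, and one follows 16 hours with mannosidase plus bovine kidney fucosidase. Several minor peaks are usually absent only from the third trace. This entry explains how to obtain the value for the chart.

Such losses can arise in two ways. The fucosidase may remove fucose, or its trace β-N-acetylglucosaminidase, up to about 0.2%, may uncap a GlcNAc-terminated glycan that mannosidase then degrades. Counting the second kind would set the centre line too high for every later run. Steps 2 and 4 are decisive.

1. Look up the side activities on each enzyme certificate. Their substrates must be considered as possible identities.
2. Prepare an untreated control and individual digests with glucosaminidase, mannosidase and fucosidase. Keeping the enzymes apart reveals terminal GlcNAc, which makes a peak sensitive to glucosaminidase and at least partly resistant to mannosidase.
3. Log each product in glucose units (GU). Uncapping typically gives moves of 5.0 to 4.3, 5.7 to 5.2, or 6.7 to 6.2. Never assign from distance alone, because removing core fucose also costs about 0.5 GU.
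4. Confirm each composition by mass spectrometry, allowing 146.06 Da per fucose and 203.08 Da per GlcNAc. A capped glycan may also be fucosylated, and it counts if its mass confirms this.
5. Challenge the fucosidase lot with a fucose-free standard ending in GlcNAc, at the sample's substrate amount, enzyme dose and incubation time. This interference is probable rather than proven, and purity varies. If the standard loses GlcNAc, repeat with recombinant enzyme, or shorten the digest and verify that a fucosylated standard is still cleaved.
6. Mark unresolved peaks "possibly GlcNAc-terminated, fucose unconfirmed" and leave them out of the fucosylated sum. This keeps guesses out of the reference value.
7. Calculate 100 × confirmed fucosylated area ÷ total glycan area from the untreated trace. Digested traces are unsuitable because mannosidase alone can remove much of a partly resistant peak.
8. Average this value across replicate preparations for the centre line, and use their scatter to set the limits, so that the chart reflects normal variation.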